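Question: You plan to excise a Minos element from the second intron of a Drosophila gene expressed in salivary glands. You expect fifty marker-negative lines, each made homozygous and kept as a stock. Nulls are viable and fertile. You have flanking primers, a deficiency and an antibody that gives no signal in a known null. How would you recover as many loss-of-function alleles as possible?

Model answer: Lethal alleles being lost is the usual concern, but these nulls live and breed. The risk lies in whichever test first eliminates candidates. If it demands a feature that only typical positives have, atypical ones disappear without further examination. Thus, requiring two proteins each to capture the other rejects real partners, possibly because some complexes fall apart during capture.

Demanding a shortened PCR product would likewise miss small or distant lesions and undercount the alleles. A Minos line can lack detectable protein despite complete excision and intact exons, perhaps through an intronic regulatory change. How often is unknown.

I would therefore stain glands from all fifty lines beside positive and null controls. Using background-subtracted intensities, residual signal is (line − null)/(control − null). Lines reproducibly below the control range would be tested for failure to complement the deficiency, then sequenced across the whole locus, including introns, against the parental chromosome. A normal band alone would justify neither discarding a line nor using it as a control.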